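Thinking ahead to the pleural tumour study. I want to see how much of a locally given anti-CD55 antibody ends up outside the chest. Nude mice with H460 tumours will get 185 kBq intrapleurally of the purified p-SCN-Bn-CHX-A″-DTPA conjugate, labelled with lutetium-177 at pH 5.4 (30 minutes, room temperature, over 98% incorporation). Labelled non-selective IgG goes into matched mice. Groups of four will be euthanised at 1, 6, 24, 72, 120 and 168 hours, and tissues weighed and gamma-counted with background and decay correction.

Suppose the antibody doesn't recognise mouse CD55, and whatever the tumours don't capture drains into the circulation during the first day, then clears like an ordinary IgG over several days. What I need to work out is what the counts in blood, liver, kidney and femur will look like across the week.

Free lutetium seeks bone, so substantial release would make femur counts climb as blood falls. However, CHX-A″-DTPA holds lutetium well over a week, and under 2% starts unbound, so counts should mainly follow antibody. With no mouse CD55 binding, normal tissues should resemble the IgG controls, somewhat lower if tumours capture much.

Blood should be low at 1 hour, peak around 24 hours, then decline over days. Liver and kidney should rise with it, at lower counts per gram initially, then fall more slowly because catabolised label is retained, especially in liver. Femur should stay low throughout, at roughly a few percent of the dose per gram or less, without substantial late accumulation.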